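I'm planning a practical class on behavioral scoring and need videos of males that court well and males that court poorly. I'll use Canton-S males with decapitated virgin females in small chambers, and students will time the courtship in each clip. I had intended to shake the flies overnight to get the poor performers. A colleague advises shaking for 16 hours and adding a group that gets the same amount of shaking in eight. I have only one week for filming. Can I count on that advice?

Yes. With these flies and this assay, 16 hours of shaking severely impairs courtship. Your original schedule, from lights-off at ZT12 to lights-on at ZT0, leaves morning courtship roughly intact and would give students two similar sets of clips. Moving those 12 hours to ZT16-ZT4 does reduce courtship, but 16 hours is the choice for a strong contrast.

The eight-hour group is dependable too. Those males lose less sleep, show no rebound sleep and court much more, whereas the 16-hour males do rebound. The comparison shows that total shaking does not explain the deficit. It leaves open a contribution from stress or fatigue during the longer disturbance, so a claim about sleep loss alone would need a second, non-mechanical way of keeping flies awake.

Prepare the videos as follows.

1. Divide males of the same age and rearing history into three groups on the same light cycle.
2. Shake the first group intermittently from ZT12 to ZT4, for about 15 seconds per minute. This adds up to four hours of motion.
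3. Shake the second from ZT20 to ZT4 at the same intensity, for 30 seconds per minute. It also gets four hours of motion and stops at the same moment.
4. Leave the third undisturbed, out of reach of the vibration.
5. About 30 minutes after ZT4, place each male with a decapitated virgin and film for ten minutes. Film the groups side by side so that time of day is matched.
6. Keep the whole chamber in view so students can also measure walking. The 16-hour males still move, but more slowly, and the class should see that the impairment extends beyond courtship.

Book the shaker for ZT12-ZT4, use that group for your poor performers, and give students coded clips from all three groups.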